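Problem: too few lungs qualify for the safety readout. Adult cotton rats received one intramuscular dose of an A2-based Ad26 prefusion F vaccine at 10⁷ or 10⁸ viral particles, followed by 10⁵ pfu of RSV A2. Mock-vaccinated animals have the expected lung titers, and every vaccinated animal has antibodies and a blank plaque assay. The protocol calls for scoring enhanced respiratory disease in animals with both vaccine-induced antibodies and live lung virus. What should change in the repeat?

The usual first move is a tenfold larger A2 inoculum. However, matched protection is nearly all-or-none, so seroconverters stay protected even at low vaccine doses, while background alveolitis tends to rise.

Change the strain and vaccine dose together. Vaccinate with 2×10⁵ to 6×10⁵ particles, favoring the lower end, and challenge seven weeks later with the ordinary 10⁵ pfu of RSV B Wash 18537. Both changes matter, because cross-protection nearly eliminates breakthrough from 10⁶ particles upward. This window rests on one vaccine, so pilot your lot for roughly three-quarters seroconversion.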